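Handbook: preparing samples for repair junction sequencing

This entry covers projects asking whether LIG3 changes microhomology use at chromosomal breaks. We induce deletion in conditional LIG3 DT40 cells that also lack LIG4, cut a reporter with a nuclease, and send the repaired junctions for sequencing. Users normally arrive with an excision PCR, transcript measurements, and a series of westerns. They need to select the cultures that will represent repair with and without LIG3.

1. Make dialyzed whole-cell extracts and score apoptosis daily through day 5, including day 3.5. Blots cannot assign your groups, because the band persists after activity collapses on days 2 to 3.
2. Mix 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid in 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Leave for one hour at 25°C. LIG3 dominates this reaction, so it needs no purification.
3. Deproteinize, run a gel, and calculate products/(products + linear substrate), including circles, dimers, and multimers. Control dilutions convert this into residual activity.
4. Confirm that 5 µg stays inactive and about 5 ng of purified LIG3 restores joining, since spoiled extract also fails to ligate.
5. **Cut and harvest after activity is lost and before apoptosis rises, even with a visible band.** This usually means days 3 to 3.5. Earlier junctions may be LIG3 products, and later ones come from dying cells. Other groups' results vary, so verify the interval before paying for sequencing.
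6. Repeat key comparisons in nulls rescued by another mitochondrially targeted ligase, because undetectable LIG3 might still seal junctions.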